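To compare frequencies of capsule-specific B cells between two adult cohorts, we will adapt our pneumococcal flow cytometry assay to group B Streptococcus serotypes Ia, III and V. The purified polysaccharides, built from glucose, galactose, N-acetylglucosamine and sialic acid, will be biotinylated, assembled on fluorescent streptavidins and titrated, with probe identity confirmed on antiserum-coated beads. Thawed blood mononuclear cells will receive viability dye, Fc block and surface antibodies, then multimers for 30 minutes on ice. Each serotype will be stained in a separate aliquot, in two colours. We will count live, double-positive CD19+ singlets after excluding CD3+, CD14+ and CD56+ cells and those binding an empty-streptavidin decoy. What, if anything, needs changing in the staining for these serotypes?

The assay counts a B cell as specific when it binds both probes, so the question is what else could hold a probe on that cell. Biotinylation might damage epitopes, but the antiserum-coated beads give reasonable assurance that the antigen survives. Separate aliquots prevent competition between serotypes, and staining on ice limits internalization. The viability dye, lineage exclusions and Fc block address the usual background, while two colours and the decoy remove fluorochrome and streptavidin binders.

That leaves binding to the polysaccharide itself by something other than the B cell receptor. Unlike the usual pneumococcal capsules, all three of these carry terminal α2,3-linked sialic acid, and B cells express sialic acid-binding Siglecs. CD22 strongly prefers the α2,6 linkage, so it is the lesser concern, but others, including Siglec-10, can accept α2,3. Sialic acids on the cell's own surface partly mask these receptors, although a highly multivalent probe may overcome that masking.

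A cell binding this way would be live, CD19-positive, double-positive and decoy-negative, so it would pass every gate. Beads cannot reveal the problem, and titration need not remove it. Its extent is unmeasured, but true specific cells are rare enough that one such cell per ten thousand B cells could rival the signal. Siglec expression also varies with B cell subset and activation, so the background could differ between cohorts.

Removing the sialic acid would alter the epitopes of interest, and competing with the same unlabelled capsule would block both kinds of binding. An unrelated sialylated competitor should occupy the lectins while largely sparing capsule-specific receptors.

I recommend preincubating the cells with an unlabelled, non-biotinylated, multivalent α2,3-sialoside and keeping it present during multimer staining. Before running the cohorts, confirm on a few donors that the remaining events largely disappear when surface immunoglobulin is blocked or downmodulated.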